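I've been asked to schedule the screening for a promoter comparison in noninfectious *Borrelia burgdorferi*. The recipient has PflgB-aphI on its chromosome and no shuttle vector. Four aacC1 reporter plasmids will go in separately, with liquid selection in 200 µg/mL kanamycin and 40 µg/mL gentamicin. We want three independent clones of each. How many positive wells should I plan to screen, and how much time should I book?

Plasmid incompatibility would be the usual worry, but there's no resident shuttle vector to compete with.

What bothers me is that my arithmetic takes an engineered parent to be normal in a respect nobody selected it for. Established stocks bring their own quirks, and these get booked to whatever we do next. Fly geneticists meet this when an inbred parent stock hatches poorly itself: used as the sole control, it hides a real effect of a mutation on embryos.

My equivalent of normal hatching is the parent dying in gentamicin. If it survives, positive wells won't mean transformants, and no modest number of picks will guarantee three clones. I could lose weeks screening the parent.

And it can survive. PflgB-aphI can take the gentamicin minimum inhibitory concentration from 20 to 80 µg/mL, possibly because the kanamycin enzyme also handles gentamicin a little. So I'll book about ten days for titration first, running this parent, an unmarked strain and an aacC1 strain in duplicate twofold dilutions. I'll look for motile cells after four days and colour change several days later. Selection will use at least 80 µg/mL, perhaps 160, though that margin is unvalidated. I'll size the PCR screen once a no-DNA control at full density has stayed negative throughout selection.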